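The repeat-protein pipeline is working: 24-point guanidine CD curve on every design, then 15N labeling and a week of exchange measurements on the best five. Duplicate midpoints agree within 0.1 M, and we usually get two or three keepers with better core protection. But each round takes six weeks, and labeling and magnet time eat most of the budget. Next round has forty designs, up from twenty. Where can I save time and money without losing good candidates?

I'd save most on the exchange step, and keep labeling only five designs even with forty coming in. Your CD screen is reproducible, so it needs only trimming. In order of likely payoff, I would make these changes:

1. Shorten the exchange series. To choose keepers, spectra at roughly 20 minutes, 2 hours, 8 hours, one day, three days and a week should be enough. Keep the tubes in a temperature-controlled bath between spectra and interleave all five. SOFAST-HMQC takes about 5 to 10 minutes at a few hundred micromolar, so you book hours of magnet time. Normalize intensities to a nonexchanging methyl signal in a 1D spectrum from each session.

2. Make less labeled protein. A 3 mm tube needs about 180 µL and works well in a cryoprobe. Growing cells in LB and transferring them into a quarter volume of labeled medium also cuts isotope use. Leave assignments until you have keepers.

3. Screen with single 12-point curves, concentrating on the transition but keeping two or three points on each baseline. Forty designs then take as many samples as one pass of twenty does now. Run full duplicates on the top eight to ten, including the parent as a reference.

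4. Overlap the stages. Express and purify in parallel batches, and start labeling obvious leaders while the remaining curves run.

Before committing, thin out your previous rounds' data to these schedules and see whether you would have picked the same keepers. That costs an afternoon. Also check where the keepers ranked by CD. If they were often fourth or fifth, you are probably losing some at the cutoff already, and the savings should go toward labeling seven or eight. Consider the slope as well as the midpoint, since a high midpoint with a shallow transition can hide fraying end repeats. Because CD sees every helix, stabilizing a frayed one may also raise the midpoint while barely improving core protection. If your past rejects mostly changed such helices, give similar designs fewer labeling slots.

If you have easy access to LC-MS, intact-protein exchange on unlabeled material could screen the top dozen using micrograms, leaving NMR for the final two or three. It loses residue detail, so try it on known keepers and rejects first.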